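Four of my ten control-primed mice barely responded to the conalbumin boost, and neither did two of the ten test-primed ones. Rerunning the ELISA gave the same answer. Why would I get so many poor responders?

With failures in both groups, my best bet is uneven delivery or a marginal conalbumin immunization. Four of ten versus two of ten is well within chance, so it says little about your priming.

Check first whether the six share an injector, syringe, cage or place in the injection order. Alum settles, emulsions separate, and intraperitoneal injections can end up in the gut unnoticed. The fix is to remix before each draw, record leaks and alternate between groups.

If priming was with peptide, the boost was also the first time most B cells saw conalbumin, so a low dose or early bleed could leave some mice near baseline. Rebleed at days 21 to 28 to catch slow responders. Next time, 50 to 100 µg in alum is a reasonable starting point.

Genetics becomes the leading suspect if the mice are outbred or of mixed background, since responsiveness depends on MHC. An H-2k strain such as CBA or AKR is the usual choice for conalbumin.

If titers stay low and your protocol permits, reboost everyone with a fresh preparation and bleed 7 to 10 days later. Recovery favors delivery or dose, while continued failure calls for checking strain, health and total IgG. Keep all twenty in the analysis, because dropping poor responders would bias the comparison.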